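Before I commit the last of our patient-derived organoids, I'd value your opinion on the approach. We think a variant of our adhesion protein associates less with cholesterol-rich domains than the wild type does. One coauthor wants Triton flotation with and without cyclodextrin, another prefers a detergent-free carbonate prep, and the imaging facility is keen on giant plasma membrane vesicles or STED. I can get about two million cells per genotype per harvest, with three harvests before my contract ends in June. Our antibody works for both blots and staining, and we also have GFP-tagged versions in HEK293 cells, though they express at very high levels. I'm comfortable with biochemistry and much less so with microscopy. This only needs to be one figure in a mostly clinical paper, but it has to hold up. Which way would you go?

I'd use small-scale Triton flotation, which suits your skills and tests the endogenous protein. Carbonate preps are sensitive to sonication, and STED would take too long to establish.

1. Rehearse on two million expendable cells, ideally expressing the protein natively, to confirm you can detect it after fractionation.
2. Remove any matrix cold, without trypsin, which could cleave your protein. Process both genotypes together at matched protein concentrations, since the detergent-to-protein ratio changes what floats.
3. Lyse in 200 µl of 1% Triton X-100 for 30 minutes on ice, saving some input. Adjust to 40% OptiPrep, overlay with 30% and 5%, and spin in a 2 ml swinging-bucket tube at about 200,000 g for two hours at 4 °C.
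4. Collect six fractions, TCA-precipitate, and blot for your protein, flotillin and transferrin receptor. Plot the percentage floating for each of the three harvests.
5. Run the cyclodextrin control (10 mM, 30 minutes, 37 °C, serum-free) in the rehearsal, and in organoids only if the signal allows splitting. Call any shift "cyclodextrin-sensitive", since it can also extract phosphatidylcholine and sphingolipids. This doesn't always happen, so measure both alongside cholesterol if you want to attribute the shift to cholesterol loss.

For independent support, ask the facility to measure partitioning in giant vesicles from your dimmest HEK cells. That is also your fallback if the blots are too faint. Describe the flotation result as "association with detergent-resistant membranes", since reviewers will challenge a raft claim based on Triton alone.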